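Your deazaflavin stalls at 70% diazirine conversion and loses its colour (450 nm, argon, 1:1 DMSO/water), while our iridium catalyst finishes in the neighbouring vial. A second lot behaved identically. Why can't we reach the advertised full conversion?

The likeliest cause is the 50% DMSO. Illuminated deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so it can bleach before finishing in a solvent that suits iridium. Two matching lots and your iridium result argue against a bad batch or lamp.

Rerun in argon-sparged PBS at pH 7.4 with 10 µM catalyst, 100 µM diazirine and only about 2% DMSO from the stocks. It should finish within 15 minutes. Keep a hydrophobic iridium catalyst in DMSO/water.

If it still stalls:

1. Photoreduction is possible, particularly under argon. Remove any amines, thiols or other electron donors, and use fresh DMSO for stocks.
2. Irreversible damage from light or the carbene is also possible. Lower the intensity and add the catalyst in two or three portions.

To distinguish them, aerate a bleached sample overnight in the dark. Returning colour supports reduction, although reduced deazaflavins can reoxidise too slowly to show it.

To rescue a stalled vial, add a second catalyst charge and irradiate again. If it doesn't restart, suspect inhibitory byproducts and halve the diazirine concentration.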